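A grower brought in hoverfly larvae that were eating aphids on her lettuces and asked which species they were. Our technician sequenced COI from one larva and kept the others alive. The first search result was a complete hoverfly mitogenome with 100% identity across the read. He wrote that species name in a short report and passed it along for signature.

Before signing, I would verify the record behind that name. A mislabelled mitogenome can match perfectly, and if the true species lacks a correctly named barcode, no result will contradict it.

List the local aphid-eating hoverflies and check that each has COI sequences from several independently identified adults. Align these with the larva and the mitogenome over the amplified region only, then build a bootstrapped maximum-likelihood tree. If the mitogenome falls outside its named species, or candidates are missing, keep the name provisional. Confirm with reared adults and another marker.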